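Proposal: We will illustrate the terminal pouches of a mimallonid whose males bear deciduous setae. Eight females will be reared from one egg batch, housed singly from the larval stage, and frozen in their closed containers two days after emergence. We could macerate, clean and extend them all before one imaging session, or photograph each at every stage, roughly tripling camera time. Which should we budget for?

Review: Reared moths raise fears of incompletely hardened cuticle, but two days is ample for hardening.

The cheaper option does put manipulation ahead of observation, an order in which easily detached material can vanish unnoticed. Harvesting cultured heart cells with an enzyme, for example, probably takes the dish's adhesive coating with them. In wild-caught mimallonid females, extension can dislodge most of the setae apparently left in the pouches by a male, making the transfer seem slight.

But a male's setae can be lost only if they were there to begin with. Your females will spend their entire adult lives alone, so they can have received none, and the pouch walls that you want to illustrate are displayed by extension.

Budget for the first option. Macerate, clean, extend while the segments are soft, stain lightly, and photograph all eight in one session.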